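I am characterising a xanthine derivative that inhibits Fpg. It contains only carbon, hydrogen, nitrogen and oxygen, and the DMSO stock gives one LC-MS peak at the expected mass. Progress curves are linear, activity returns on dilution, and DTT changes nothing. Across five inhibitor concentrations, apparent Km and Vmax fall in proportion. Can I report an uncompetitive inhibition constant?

Yes, the ordinary analysis applies. Such kinetics can mislead with thiones, which can form disulfides in DMSO and then oxidise the enzyme's zinc finger. Your compound has no sulfur, so it cannot form a disulfide, and recovery on dilution supports reversible binding.

Fit all the untransformed initial rates together to v = Vmax[S]/(Km + [S](1 + [I]/Ki′)), where [S] and [I] are the substrate and inhibitor concentrations. Inspect the residuals and compare with a mixed model. If that fits no better, report uncompetitive inhibition, giving Ki′ and its confidence interval.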